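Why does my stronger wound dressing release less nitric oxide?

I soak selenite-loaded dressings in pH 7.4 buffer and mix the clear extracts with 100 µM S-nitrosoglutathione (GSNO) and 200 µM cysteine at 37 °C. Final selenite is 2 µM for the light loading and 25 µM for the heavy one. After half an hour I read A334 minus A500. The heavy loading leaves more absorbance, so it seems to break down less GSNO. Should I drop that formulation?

Repeat the assay with full spectra every 30 seconds, and find the minimum of A = A334 − A500. Calculate the fraction decomposed as (A_start − A_min)/A_start. If absorbance rebounds, call this a lower bound and check whether the 334 nm band has vanished.

Your heavy loading probably finishes the GSNO within about five minutes. Secondary products then absorb at 334 nm, and subtracting A500 does not cancel them, so a completed reaction can look half done at half an hour. Keep that formulation for now, because it may be your faster one.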